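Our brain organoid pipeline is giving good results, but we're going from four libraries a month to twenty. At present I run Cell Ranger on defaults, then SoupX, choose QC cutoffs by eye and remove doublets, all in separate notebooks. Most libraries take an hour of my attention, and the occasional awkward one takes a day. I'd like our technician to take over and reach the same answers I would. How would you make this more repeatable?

I'd turn the notebooks into one scripted pipeline that handles routine libraries and flags awkward ones for you. Use Snakemake or Nextflow with a sample sheet, one config file in Git and a container, pinning the Cell Ranger version, reference and random seeds. If nobody knows those tools, chaining your notebooks with papermill or Quarto is enough for twenty a month.

The main job is replacing your eye with rules. Start with three median absolute deviations per library on log UMIs, log genes and mitochondrial percentage, backed by fixed limits such as at least 500 genes and at most 10 to 15% mitochondrial reads for whole cells. Follow with scDblFinder. Tune this on about ten old libraries, including awkward ones, and compare retention by cell type, since neurons and progenitors differ in RNA content.

Have each run produce a short report with the barcode rank plot, log UMI histogram, cutoffs, losses at each step, markers, and glycolysis and ER stress scores. Flag stressed cells without automatically deleting them. Reasonable starting triggers for your review are contamination above 20%, QC losses above 30%, or recovery twofold off target, which also catch uniformly poor libraries that adaptive cutoffs let through.

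Before SoupX, also flag any surplus of calls with a separate low UMI peak, since empty droplets called as cells can inflate its estimate and cause overcorrection. Unless that peak has its own markers, try `--force-cells` about 20% above expected recovery, raising it if the peak vanishes entirely. Then cut at that library's trough and check that the estimate is stable across nearby caps.

For the handover, have your technician process five old libraries blind, then review the first month together. Record every override and its reason in the config, so that recurring exceptions become rules.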